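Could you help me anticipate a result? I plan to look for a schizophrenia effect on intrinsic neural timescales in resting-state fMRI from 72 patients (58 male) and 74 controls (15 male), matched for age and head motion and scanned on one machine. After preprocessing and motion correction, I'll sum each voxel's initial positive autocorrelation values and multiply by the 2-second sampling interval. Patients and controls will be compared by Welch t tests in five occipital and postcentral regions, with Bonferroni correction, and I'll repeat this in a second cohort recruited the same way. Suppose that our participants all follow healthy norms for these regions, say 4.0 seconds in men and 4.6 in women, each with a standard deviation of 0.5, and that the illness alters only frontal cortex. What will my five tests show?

If the illness alters only frontal cortex, diagnosis itself contributes nothing in these five regions. But a Welch test compares whoever is in each group, so I need to look at their composition. Age, motion and scanner are matched, whereas about 81% of patients and only 20% of controls are male. With timescales differing by sex, that could look like an effect of diagnosis, so I'll work out its size.

The 58 male and 14 female patients should average about 4.12 seconds. The 15 male and 59 female controls should average about 4.48 seconds. That leaves patients shorter by 0.36 seconds. Mixing the sexes raises each group's standard deviation to about 0.55, giving a standard error for the difference of about 0.092 and an expected t near 3.9.

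Would Bonferroni correction protect me? A threshold of 0.01 per test requires a t of about 2.6, or a difference of 0.24 seconds. The expected gap clears that comfortably, with p around 0.0001, and I estimate roughly a 90% chance of significance in each region. The correction controls chance findings, but this is a real difference between the samples. A second cohort recruited the same way would inherit the imbalance and, at a similar size, probably reproduce it.

So I expect most likely all five of your tests, or at least four, to show significantly shorter timescales in patients, by about 0.36 seconds, and to appear to replicate, entirely because of sex. I would instead fit timescale against diagnosis and sex together, check the comparison within each sex, and recruit the second cohort with matched sex ratios. The 14 female patients and 15 male controls give enough overlap for adjustment, at some cost in precision. Under your assumptions, the adjusted diagnosis effect should be near zero in all five regions.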